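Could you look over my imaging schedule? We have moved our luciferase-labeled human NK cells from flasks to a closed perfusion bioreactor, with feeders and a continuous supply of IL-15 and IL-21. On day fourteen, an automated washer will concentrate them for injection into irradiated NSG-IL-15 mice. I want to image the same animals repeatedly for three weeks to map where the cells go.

Add a cytokine-free stage before harvest. Your washer removes medium but leaves the cells highly activated, and such cells can cause IFN-γ release and weight loss within two days. With some donors, you could lose animals at the start of the series.

Two to four days before injection, wash the cells into RPMI with 10% serum, at about one million per mL. Switch the reservoir and flush the lines so that no cytokines enter. Try 48 hours first, and grow a surplus. CD69 should drop while viability, CD16, NKp46 and NKG2D stay level. Irradiate four days ahead (this strain tolerates 1.5 Gy), then give ten million washed cells intravenously. The animals' human IL-15 will maintain them.

Support for this approach is limited, so pilot each donor from your reactor in irradiated mice. Check baseline and daily weights against humane endpoints, measure early plasma human IFN-γ, and confirm NK persistence at three weeks. If weight still falls, extend the rest to four days or use another donor.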